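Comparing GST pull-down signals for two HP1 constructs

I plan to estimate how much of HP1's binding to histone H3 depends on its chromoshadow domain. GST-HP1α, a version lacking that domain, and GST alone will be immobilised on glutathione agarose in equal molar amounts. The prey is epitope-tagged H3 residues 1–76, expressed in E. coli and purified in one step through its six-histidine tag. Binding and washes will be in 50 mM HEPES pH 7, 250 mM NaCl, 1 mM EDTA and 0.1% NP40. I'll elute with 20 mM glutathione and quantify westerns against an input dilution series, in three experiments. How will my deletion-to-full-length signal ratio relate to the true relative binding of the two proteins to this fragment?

I'll start with the prey in E. coli, where it acquires no K9 methylation, so the chromodomain's methyl-lysine binding won't contribute. That is appropriate for a question about this fragment. A basic peptide purified in one step could bring nucleic acid along, though, and bridge to the HP1 hinge in both constructs, pushing my ratio towards one. That would need to rival direct binding, and 250 mM NaCl should weaken those electrostatic contacts considerably. I'd expect a minor contribution, which a nuclease-treated sample would check.

Next, the prey meets the beads. Anything clipped, aggregated or lost to the tube comes from a shared stock, and GST alone shows me background sticking. Deleting the chromoshadow domain also removes HP1 dimerisation, but GST keeps both baits dimeric.

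During washing, some bound prey leaves, and a faster-dissociating complex loses more. This could exaggerate a real deficit, although short, identical washes limit it. At elution, some complex stays on the beads, but both baits release through the same GST, so recovery should be similar. I'd adjust the glutathione to about pH 8 and confirm comparable bait in the eluates. Finally, the same peptide transfers to the blot in every lane, so transfer losses cancel, and the dilution series handles nonlinearity.

I expect my ratio, after subtracting GST background, to track relative binding to this fragment reasonably well under these conditions. Provided neither bait exhausts the prey or is saturated, I'd report it as relative retained binding, without converting it into a ratio of dissociation constants.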